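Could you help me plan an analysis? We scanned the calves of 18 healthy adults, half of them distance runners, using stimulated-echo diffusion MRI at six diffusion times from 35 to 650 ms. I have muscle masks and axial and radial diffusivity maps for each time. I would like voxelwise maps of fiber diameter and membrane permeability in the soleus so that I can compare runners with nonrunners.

The usual approach fits the random permeable barrier model with free diffusivity D0 fixed to axial diffusivity (AD), which probably sets D0 about 10% too high. That exaggerates restriction, lowering diameter and raising permeability.

Calibrate D0 first. Average each volunteer's radial diffusivity over the soleus at each time, and freely fit D0, membrane time scale τ and membrane density ζ. Divide D0 by mean AD above 50 ms, expecting about 0.9. Fix each volunteer's D0 to the cohort ratio times their own mean AD.

Bound τ around the regional estimates, typically 350–750 ms. Match each voxel against 100 random dictionaries of 1,000 curves, with ζ from 0.1 to 3 and independent noise matching yours. Take the median best match, with diameter 2√(D0·τ)/ζ.

Even random parameters give realistic diameters, so compare your histograms with random draws. The ratio lacks histological confirmation, so also refit with D0 shifted ±10% and check against the regional fits. Compare your groups on diameter only, because permeability, √(D0/(4τ)), mostly reflects D0 and your τ bounds.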